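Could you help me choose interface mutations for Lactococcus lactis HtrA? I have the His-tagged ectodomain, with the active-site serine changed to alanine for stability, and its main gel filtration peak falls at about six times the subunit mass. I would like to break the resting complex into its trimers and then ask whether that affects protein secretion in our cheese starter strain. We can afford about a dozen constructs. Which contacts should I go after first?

Make your first construct the serine revertant, because there may be no resting complex to break. Inactivation can make a monomeric HtrA purify as a hexamer, although the evidence comes from one enzyme. Stripping bound peptides would leave the substitution's own effect untested.

Keep the tag and boundaries, and purify natively, which Gram-positive ectodomains can tolerate while active. Verify integrity by SDS-PAGE and activity on β-casein. Then compare both versions by gel filtration at 10, 50 and 200 µM, without substrate. Target resting interfaces only if the wild type assembles. It may not even form trimers.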